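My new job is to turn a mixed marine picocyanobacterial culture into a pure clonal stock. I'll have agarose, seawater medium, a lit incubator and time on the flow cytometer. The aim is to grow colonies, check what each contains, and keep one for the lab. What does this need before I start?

A pour-plate colony grows in agar shared with every bacterium in the inoculum, and picks often include those companions. I could spend weeks cloning and still have a mixture.

Some strains give clean colonies on a membrane above live helpers. Unless mine is known to fail there, that's my route, with less confidence if it's Prochlorococcus outside LLIV.

First I need heterotrophs under 50%, ideally 10%. Then I'll make 0.3% low-melting-point Pro99 agarose with 1 mM fresh sulfite and 6 mM bicarbonate, adding 100,000 Henriciella/mL at 35°C. A 0.2 µm polyethersulfone filter goes on the set gel, followed by twelve 10 µL drops at 125 cyanobacteria/mL. That's about one cell each, so colonies will probably be clones.

I must dry the drops completely, for 30–60 minutes in the hood. Does that stop contaminants swimming over? Perhaps, though dilution might do most of the work. I'd proceed identically either way.

After four to six weeks sealed and upright, I'll pick plenty, screen by marine broth and SYBR Green cytometry, and send dirty picks round again.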